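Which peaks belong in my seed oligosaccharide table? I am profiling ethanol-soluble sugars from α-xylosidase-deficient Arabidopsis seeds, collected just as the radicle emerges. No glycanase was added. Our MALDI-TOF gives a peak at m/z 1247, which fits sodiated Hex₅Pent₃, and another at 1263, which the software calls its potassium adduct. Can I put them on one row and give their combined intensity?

Not yet, because they may be different compounds. Germinating seeds that lack this enzyme can hold much of their free xyloglucan oligosaccharide in oxidized form. Your sugar's potassium adduct would lie at 1263.365 and its oxidized sodium adduct at 1263.386, which routine MALDI-TOF cannot resolve. A single row could inflate the ordinary sugar and erase a major product.

Ask your facility for LC-MS/MS with high-resolution negative-mode electrospray. Have them extract both 1223.394 and 1239.389. These are [M−H]⁻ ions, so a difference caused by the metal disappears, whereas an extra oxygen still adds 15.995 Da.

Then have them fragment 1239. An ordinary 4-substituted reducing-end hexose sheds 120 Da by cross-ring cleavage. If yours sheds 136 Da, giving 1103, the oxygen sits on that residue. Give each form its own row, and mark it as tentative if the fragments are too weak to read.

Process an unmodified standard alongside the seeds to see whether handling causes oxidation. Until then, list 1263 as the oxidized sodium adduct, the unmodified potassium adduct, or both.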